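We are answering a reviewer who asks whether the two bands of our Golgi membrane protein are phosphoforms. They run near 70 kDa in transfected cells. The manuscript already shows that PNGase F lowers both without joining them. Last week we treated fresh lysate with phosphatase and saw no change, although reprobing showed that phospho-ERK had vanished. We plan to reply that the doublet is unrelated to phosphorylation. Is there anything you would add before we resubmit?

I would add one blot, testing phosphatase after PNGase F. At present you can claim only that the glycosylated protein did not move. ERK demonstrates enzyme activity, but cannot show that your protein's phosphate was accessible, or that its loss would be visible with glycans attached. Such a doublet can yield only to the combination, though this is thinly documented and its frequency is unknown.

Make lysate containing protease inhibitors and lacking phosphatase inhibitors. Boil it with SDS, neutralize the SDS with nonionic detergent, and split it into a mock, two single digests and a double digest. Apply PNGase F before the phosphatase and its cofactors, keeping conditions otherwise equal. Resolve all four together.

Base your reply on whether the double digest loses the gap seen with PNGase F alone. If it does, with total intensity retained and the effect blocked by phosphatase inhibitors, tell the reviewer that they are probably phosphoforms. If complete digestion leaves two bands, write that the separation is phosphatase-resistant even after deglycosylation, which favors other explanations without proving them.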